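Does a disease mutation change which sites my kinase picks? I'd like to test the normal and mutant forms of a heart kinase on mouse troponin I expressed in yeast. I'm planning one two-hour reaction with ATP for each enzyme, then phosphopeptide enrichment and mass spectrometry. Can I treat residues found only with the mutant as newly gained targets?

Comparing two site lists is the usual move, but it assumes that your enzymes produced every site and that detection is dependable. With α-synuclein from E. coli, about half the sites found with PKR also show up with ATP alone, and they come and go between runs. A site like that could pass for a gained target.

Would troponin from yeast behave similarly? I'd expect some kinase-free sites, though I wouldn't borrow the figure of half. Results aren't consistent across labs either, so test your own prep.

Run normal kinase, mutant kinase and ATP-only reactions, at least three of each. Add equal β-casein, process and search them identically, and inject a blank and the controls first. Extract each phosphopeptide's area in all runs, even those without an identification, and normalise to β-casein.

If the controls have sites, will requiring a reproducible rise above them sort things out? My hunch is that it will help, so begin there, with replicate scatter as the bar. Compare the two enzymes on sites that clear it with either one, and leave the others as possible targets.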